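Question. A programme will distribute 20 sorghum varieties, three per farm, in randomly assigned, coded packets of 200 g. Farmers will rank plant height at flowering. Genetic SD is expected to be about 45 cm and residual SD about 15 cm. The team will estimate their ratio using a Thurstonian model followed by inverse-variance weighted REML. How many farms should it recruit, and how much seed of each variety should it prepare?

Model answer. Loyalty to familiar varieties should matter little, since the packets are coded.

The number of farms turns on the fact that distances will be inferred from wins and losses, then weighted by their precision. Such data reveal the size of a gap only through occasional upsets. The largest gaps yield the fewest upsets and are least precisely known, so weighting suppresses the very entries that contribute most to the spread.

The expected ratio here is 45/15, or three. The tallest sorghums will almost always come first and the shortest last. Their scores will be extreme, but their variances will be so large that REML nearly ignores them. A small trial would give a convincing height order while understating how much the varieties differ.

About 30 farms per variety, or 200 in total, generally suffice when genetic SD is below twice residual SD. Above that, avoiding underestimation may take more than 100 per variety. A provisional budget of 120 means 20 × 120/3 = 800 farms, and 24 kg of seed per variety. Before multiplying seed, the team should simulate this design at ratios of three and higher, convert the heights to ranks and run both stages, recording bias and failed fits. If the recovered SD still falls appreciably short, it should raise both the farm count and the seed order.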